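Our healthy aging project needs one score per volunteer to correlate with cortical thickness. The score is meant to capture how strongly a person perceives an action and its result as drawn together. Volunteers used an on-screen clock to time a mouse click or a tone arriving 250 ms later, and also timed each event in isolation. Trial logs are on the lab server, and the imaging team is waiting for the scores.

The customary score adds the two inward shifts from baseline, but it also counts mistakes as binding. Someone who reports the wrong event on 6% of trials gains about 15 ms per event, or 30 ms in total. A correlation with anatomy could then reflect who loses track of the instructions.

1. Agree on exclusions before seeing the scans, so that the correlation cannot influence them.

2. Time all reports from the click, and retain those near the other event. Trimming can miss errors and remove real, intermittent binding.

3. Build each volunteer's null model from baseline biases and variances: A ~ Normal(bA, vA) and O ~ Normal(250 + bO, vO). Fixing these stops them from absorbing the effect.

4. Fit the false-report mixture, using (1 − p)fA + p·fO for clicks and (1 − p)fO + p·fA for tones, where fA and fO are those densities. This is the essential step, because it tests the explanation that the mean conceals.

5. Fit causal inference, so that perception has a fair competitor. Simulate about 100,000 pairs, with D = O − A and V = vA + vO + s². Calculate q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D, s = 10 ms, T = 250 ms and c is free. Expected delay stays at zero because we have only one delay. The integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching reports them with probability q and otherwise reports the raw signals. Model averaging weights integrated and raw values by q and 1 − q.

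6. Maximize likelihoods and compare AIC per volunteer, since a minority can dominate a pooled fit. Differences under about 2.5 are ties.

7. Simulate and refit data with our delay and trial counts. Evidence on typical error rates is thin, and the causal-inference variants can be hard to separate.

8. Deliver each score with p and the preferred model, plus counts per model. Have the correlation run with and without volunteers favoring false reports. Do not set their scores to zero, because they may also have real binding.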